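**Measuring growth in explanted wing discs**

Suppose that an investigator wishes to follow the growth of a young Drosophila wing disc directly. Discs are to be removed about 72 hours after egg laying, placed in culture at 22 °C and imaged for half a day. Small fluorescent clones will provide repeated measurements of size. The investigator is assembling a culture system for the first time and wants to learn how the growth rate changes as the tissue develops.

An explant's growth curve reflects its culture conditions as well as the tissue itself. A curve that flattens therefore cannot simply be read as a developmental programme.

For discs of this age, accumulated bench practice suggests that adenosine deaminase improves long-term culture. Begin with 8.3 ng/ml in an established long-term medium, by adding 41.5 µl of a fresh 10 µg/ml dilution per 50 ml. Methoprene confers no noticeable advantage and can be left out.

Measure clones by volume, since area can underestimate growth as cells become taller and narrower. Average three successive frames per hourly value and plot ln(V₂/V₁)/(t₂ − t₁) against time. Well-growing disc proper clones double in roughly eight hours.

The enzyme is not known to rescue a stall, so any plateau calls for a direct test. On two days, culture siblings with enzyme or vehicle in a single medium batch, and compare growth at 8–12 hours. Retain the enzyme if it helps. Should both groups stall, examine enzyme activity and dose, dissection, mounting, light exposure and base medium before attributing the plateau to the tissue.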